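Colchicine at 0.4 mg/kg/day usually raises the autophagosome marker LC3-II in the skeletal muscle of fed mice by restricting its clearance. This rise estimates autophagic flux and can reveal genotype differences without fasting. Results differ between labs, however, so check your own colony. When fed wild types show no rise, genotypes can look alike although flux was measured in neither.

If the rise is absent, or induced flux is your question, add groups fasted during treatment. Fasting induces autophagy, and with colchicine it produces marked accumulation that can expose a genotype difference. It also causes substantial weight loss, so it needs explicit ethical approval, close monitoring and humane endpoints. Do not raise the dose instead, because in practical experience 0.6 mg/kg can kill mice.

1. For every comparison, inject 0.4 mg/kg colchicine or vehicle intraperitoneally once daily for two days, then blot the tibialis anterior for LC3-II.
2. Before any fasting, pilot this in fed wild types, including a loading control and a known LC3-II-positive lysate. If LC3-II clearly rises over vehicle, compare genotypes in fed mice. If the lysate shows no signal, fix the blot. If the blot works but shows no clear rise, review dosing, sensitivity and group size. If these are sound, report basal flux as unresolved and add fasted groups. This check detects the problem without identifying its cause.
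3. For fasted groups, remove food during treatment and leave water freely available. Keep the fast as short as possible. Two days can reveal accumulation, but shorter fasts need piloting.
4. Include colchicine and vehicle groups for each genotype and diet. Estimate flux as LC3-II with colchicine minus LC3-II with vehicle, and compare genotypes within each diet.

Why some fed mice show no rise is unknown. One untested explanation is that colchicine blocks clearance only partly, so fed muscle keeps up. Alternatively, basal flux may be too low to detect.

Fasting is known to overcome an absent fed response in the tibialis anterior of males aged four to five months. Do not assume that it works, or is tolerated, in other mice, especially old or frail ones.

If fed wild types accumulate LC3-II, keep the fed-only design for basal flux. A mutant's failure to accumulate it in the same experiment then points to impaired flux. Add fasting only when the pilot shows no rise or you want induced flux, and report fasted results as induced flux.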